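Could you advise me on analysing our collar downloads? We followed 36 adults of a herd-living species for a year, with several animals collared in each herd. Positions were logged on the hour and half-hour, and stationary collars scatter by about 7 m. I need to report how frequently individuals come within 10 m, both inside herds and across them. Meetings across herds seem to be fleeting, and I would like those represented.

Build two networks, one from recorded fixes and one from interpolated tracks, and check them against each other for every pair. Fixes alone miss fleeting meetings, whereas interpolation alone may understate contact inside herds.

For the second network, fit each adult's continuous-time movement model and predict at shared one-minute times. Credit one contact per half-hour containing any separation of 10 m or less. Express both networks as contacts per day.

Next, sort pairs into new, vanished, higher and lower, keeping herd-mates apart from the rest. Do this even if the network has gained links, because total contact can fall while links multiply. Individually fitted tracks can sit a few metres off their fixes, probably enough to hold companions outside your threshold for all thirty minutes. Look at predicted distances during recorded contacts to see whether that is happening.

Use interpolation for the occasional cross-herd links, and give both estimates for herd-mates whose rates drop. Finally, try 5 and 15 m. Establishing which estimate is closer to reality requires thinning detailed or simulated tracks of animals moving together.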